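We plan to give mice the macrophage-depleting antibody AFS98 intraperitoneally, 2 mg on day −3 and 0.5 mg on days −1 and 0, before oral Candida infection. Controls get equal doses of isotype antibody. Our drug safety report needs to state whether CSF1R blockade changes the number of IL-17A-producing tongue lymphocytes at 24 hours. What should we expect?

So much foreign antibody might have nonspecific effects, but your matched isotype covers that.

More interesting is the label "macrophage-depleting", which comes from other organs. In a new tissue, a reagent can hit different cells, whose functions then get assigned to the advertised target. Indeed, in the infected tongue your regimen largely removes Langerin⁺ dendritic cells and leaves Langerin⁻ macrophage-like cells near control numbers. Even CD64 won't distinguish them reliably.

That error requires a claim about which cell is responsible, however, and your report asks only what the drug does. The answer is the same whichever cell mediates it. Expect fewer IL-17A-producing αβ T cells, γδ T cells and innate lymphoid cells. Run the comparison as planned, and report it as the effect of CSF1R blockade.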